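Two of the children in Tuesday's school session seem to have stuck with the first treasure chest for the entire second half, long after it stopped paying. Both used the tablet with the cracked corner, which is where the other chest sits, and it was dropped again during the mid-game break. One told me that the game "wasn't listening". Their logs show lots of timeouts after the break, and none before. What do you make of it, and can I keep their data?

The second drop probably killed touch sensitivity in that corner. The children were likely trying the other chest, timing out and falling back on the one that worked, which fits "wasn't listening" and the sudden timeouts. Their sticking can't be treated as perseveration.

Take the tablet out of use and scribble over the whole screen in a drawing app, then try both chests in the game. Check the logs for any registered tap on the cracked side after the break, including from other children who used it. Few or none would support the fault, and an intermittent one could pass your test today.

Exclude both children's entire second halves, since removing only the timeouts leaves choices that weren't free. You can keep their first halves if both chests registered normally and your analysis and minimum trial rule allow partial sessions. Run the results with and without them. If your measure depends on the second half, exclude both and recruit replacements, as retested children would already know the game.

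Record this as an equipment failure, with the time of the drop and the child's comment, and apply the same rule to anyone else who used that tablet afterwards. For the next visit, bring a spare and have children tap both chests at the start and after the break.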